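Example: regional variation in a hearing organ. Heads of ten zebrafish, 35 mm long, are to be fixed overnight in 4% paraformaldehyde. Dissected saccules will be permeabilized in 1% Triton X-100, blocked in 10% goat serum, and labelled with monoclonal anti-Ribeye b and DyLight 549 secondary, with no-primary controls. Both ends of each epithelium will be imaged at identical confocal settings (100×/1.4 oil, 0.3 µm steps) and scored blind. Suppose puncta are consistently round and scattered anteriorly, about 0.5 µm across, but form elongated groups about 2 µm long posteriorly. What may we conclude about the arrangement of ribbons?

Ribeye is the main structural protein of ribbons, so the puncta mark their positions. Could staining or optics create the difference? This objective resolves roughly 0.25 µm laterally, so blur enlarges single ribbons and merges close neighbours, but cannot stretch a 0.5 µm spot into a 2 µm group. Both ends share the same tissue processing and settings, scoring is blind, and the pattern recurs across fish. Uneven antibody penetration would mainly change brightness, and the no-primary controls check for secondary antibody deposits.

We may conclude that ribbon arrangement varies along the saccule, with ribbons scattered anteriorly and gathered into elongated clusters posteriorly.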